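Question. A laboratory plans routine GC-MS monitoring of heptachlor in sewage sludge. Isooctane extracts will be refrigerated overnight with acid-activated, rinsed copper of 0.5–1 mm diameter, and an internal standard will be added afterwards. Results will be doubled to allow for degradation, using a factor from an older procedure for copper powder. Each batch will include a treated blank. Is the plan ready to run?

Model answer. The correction factor was obtained with one material and is being applied to another. A factor like that builds in its source's properties and pulls predictions toward them. In polymer calorimetry, assuming that plasticized poly(lactic acid) has the pure polymer's crystal form selects the wrong reference value and inflates crystallinity.

Here, doubling assumes that granules destroy as much as powder. They are gentler, probably owing to their smaller surface. If recovery is really 85%, reported concentrations will be 70% too high, and acceptable sludge could be condemned. The plan is therefore not ready.

Coarse, activated, well-rinsed granules recover roughly 80–90% of heptachlor from solvent and are generally at least as gentle as tetrabutylammonium sulfite. Keep them, with three rinses each of water, methanol and dichloromethane, but delete the factor. Because sludge is untested, measure recovery in triplicate spiked extracts, subtracting native heptachlor and comparing treated with untreated responses, both normalized to the internal standard.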